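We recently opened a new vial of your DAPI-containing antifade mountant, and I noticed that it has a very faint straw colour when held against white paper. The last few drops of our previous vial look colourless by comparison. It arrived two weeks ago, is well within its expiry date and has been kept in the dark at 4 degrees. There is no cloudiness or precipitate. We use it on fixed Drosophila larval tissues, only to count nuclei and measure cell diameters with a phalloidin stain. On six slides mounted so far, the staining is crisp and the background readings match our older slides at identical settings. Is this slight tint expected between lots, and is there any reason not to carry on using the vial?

Yes, a faint straw tint can be normal, and there is no reason to stop using the vial. Antifade ingredients can give slight colour that varies between lots, and a full vial looks darker than a few drops anyway. Your six slides are the best evidence, since crisp staining and unchanged background are what nuclear counts and diameter measurements need.

Keep it tightly capped in the dark at 4 degrees, and let it reach room temperature before opening to limit condensation. Note the lot number with your experiments. Replacement would only be warranted if it turned distinctly brown or cloudy, or if background rose or fading became faster.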